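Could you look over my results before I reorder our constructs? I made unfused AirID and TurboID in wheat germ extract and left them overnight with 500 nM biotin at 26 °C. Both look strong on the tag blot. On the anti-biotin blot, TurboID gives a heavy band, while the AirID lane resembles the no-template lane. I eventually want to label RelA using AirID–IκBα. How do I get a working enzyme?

You may already have one. Active unfused AirID gives no detectable band at its own size, roughly 35 kDa plus tags. BioID does label itself, and TurboID was evolved by selection for self-labelling, so neither tells you what to expect. AirID may lack accessible lysines, but the cause is unresolved. Keep your constructs and measure labelling of another protein.

1. Use your tag blot to mark AirID's position, and confirm expression of the fusion and RelA too.
2. Incubate AirID with biotin, ATP and an AviTag protein that runs well away from it. Include a no-enzyme reaction and blot for biotin. Enzyme-dependent labelling of the substrate establishes catalysis only, since wild-type BirA does this too. Avoid TurboID as the positive control, because it may not label this substrate.
3. Mix AirID–IκBα with RelA for one hour at 26 °C. Add 500 nM biotin, incubate for three hours and look at RelA's position. For comparisons, start with one hour of labelling for TurboID or sixteen for BioID.
4. In parallel, test unfused AirID with RelA, and the fusion with a non-interacting protein. Add a binding-defective mutant if you have one. Keep the no-template lane to identify endogenous biotinylated proteins.
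5. Adjust the time until RelA is clearly labelled while the controls remain near background.
6. If the AviTag protein is labelled but RelA is not, investigate binding, fusion orientation and lysine accessibility. If neither is labelled despite good expression, suspect the enzyme, biotin or ATP.

The fusion itself may become biotinylated, so make sure it resolves from RelA. Retain the free AirID control if you move into cells, where it can label other proteins at 50 µM biotin.

The evidence for the absent self-band is narrow. More biotin or more sensitive detection might show you a trace, but your decision should rest on the substrate and RelA bands.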